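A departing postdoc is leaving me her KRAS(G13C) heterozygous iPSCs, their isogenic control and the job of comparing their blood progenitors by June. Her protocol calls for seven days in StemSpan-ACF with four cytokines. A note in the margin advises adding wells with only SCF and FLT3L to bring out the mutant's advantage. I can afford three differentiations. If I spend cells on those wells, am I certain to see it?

No, because results differ between labs, so I must check this pair. Still, I know what to expect. In SCF/FLT3L, such mutants cycle more and die less than wild type, while with IL-3 their yield falls below wild type's. Four cytokines alone would miss the advantage.

Lean cultures are less viable and noisier, so I need all three differentiations. Each will include SCF/FLT3L with and without IL-3, read by bead counts, EdU and Annexin V/7-AAD. I will report the direction I measure for each medium, even if the ranking never flips.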